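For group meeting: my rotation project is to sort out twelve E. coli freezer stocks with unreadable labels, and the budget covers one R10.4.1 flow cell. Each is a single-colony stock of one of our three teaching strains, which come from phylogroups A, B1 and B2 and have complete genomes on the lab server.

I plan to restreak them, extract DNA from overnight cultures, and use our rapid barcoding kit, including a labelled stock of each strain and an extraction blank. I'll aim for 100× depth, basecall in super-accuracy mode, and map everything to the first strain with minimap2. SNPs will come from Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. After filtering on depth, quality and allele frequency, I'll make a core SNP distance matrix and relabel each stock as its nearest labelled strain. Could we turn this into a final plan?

Twelve unknowns and three labelled strains at about 5 Mb each come to 7.5 Gb at 100×, which a healthy flow cell can reasonably deliver. Rapid barcoding may be uneven, but a sample getting only a fifth of its share would still have 20×, ample for identification.

Could sequencing errors send us to the wrong strain? Phylogroups A and B1 typically differ at tens of thousands of core positions, and B2 lies roughly a hundred thousand from either. Even if methylation and homopolymers left us a few hundred false calls, we would be about two orders of magnitude short of confusing them. Mutations picked up during passage should be fewer still. We would struggle to tell apart two derivatives of one strain, but we aren't being asked to.

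Mapping everything to the first strain loses the others' accessory genes and risks some miscalls in repeats. Still, we keep well over 3 Mb of shared sequence, at a divergence of a few percent at most, which long reads handle easily. Any reference bias also affects an unknown and its labelled counterpart alike, so mapping to all three genomes or assembling would be very unlikely to change an assignment. The Clair3 flags suit a haploid genome with bacterial contig names.

Haploid calling could hide a mixture, but these stocks began as single colonies, and a little barcode leakage won't survive the allele frequency filter. The blank covers reagent contamination, while the labelled stocks show us how far apart the three strains fall in this very run.

We can be confident enough to make this the final plan as written. Let's restreak, sequence all sixteen barcodes together, and relabel each stock as its nearest labelled strain.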